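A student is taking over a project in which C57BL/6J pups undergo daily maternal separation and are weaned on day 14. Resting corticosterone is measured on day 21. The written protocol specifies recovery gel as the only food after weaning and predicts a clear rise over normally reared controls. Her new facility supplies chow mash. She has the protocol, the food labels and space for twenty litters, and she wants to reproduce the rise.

Most people would first keep the separation schedule, use the mash and add a few litters for safety.

**Question 1. Why is that unlikely to work?**

The food can decide whether any rise occurs. Pups on moistened complete chow tend to resemble controls in weight and resting corticosterone. Low-protein, vitamin-free gel alone leaves them lighter, with higher corticosterone. Extra litters cannot recover an absent effect.

**Question 2. What should she do?**

She should check the gel's composition sheet and match the formulation, amount, feeding window and lack of chow, with humane endpoints for poor growth. Since evidence is limited, she should pilot several litters per diet alongside normally reared controls. If she must use mash, she should consider measuring behavior or stress reactivity.

**Question 3. Would a rise on gel show that separation caused it?**

No, because malnutrition may contribute. She needs unseparated pups weaned early onto the same gel. She should also plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.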